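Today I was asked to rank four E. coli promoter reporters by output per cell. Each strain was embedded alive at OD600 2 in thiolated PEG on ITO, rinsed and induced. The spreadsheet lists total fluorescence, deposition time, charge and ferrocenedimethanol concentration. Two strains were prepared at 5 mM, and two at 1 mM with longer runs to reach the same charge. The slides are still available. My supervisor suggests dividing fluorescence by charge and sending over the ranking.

Dividing by charge assumes that each millicoulomb trapped the same number of bacteria, and I cannot assume that here. Below about 2 mM mediator, live E. coli mixtures pass current while forming very little gel, even at OD600 2. The cells probably reduce the oxidant before it crosslinks the PEG. My 1 mM strains could look like weak reporters simply because most of their cells rinsed away.

I need a measured denominator. I will take confocal stacks and count retained cells with a stain that is independent of promoter activity. Those counts will expose any shortfall, although strain and preparation will remain confounded.

For a ranking I can defend, I will remake all four at 5 mM and +0.8 V for 60 s, expecting roughly 60 µm of gel. I will keep the delay after loading fixed, because settling changes cell capture, and label about 0.1% of the PEG to see the layer itself. Then I will divide background-corrected fluorescence by the cell count in the same volume. I will tell my supervisor why the ranking has to wait.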